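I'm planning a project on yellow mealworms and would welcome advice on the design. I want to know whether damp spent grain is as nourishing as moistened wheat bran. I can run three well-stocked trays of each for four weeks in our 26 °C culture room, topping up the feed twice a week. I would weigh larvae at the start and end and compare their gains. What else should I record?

Record the temperature within each tray daily, centrally and at the rim, and weigh samples as you go. With black soldier flies reared in bulk, feeds sharing a room can open a core gap exceeding 20 °C that closes before harvest. Mealworm trays may behave differently, so look for it. Even a hot tray wouldn't establish heat stunting, as fibrous grain could be both heat-retaining and poorly digested. Compare gains normally if the diets' temperatures are as close as the replicates'. If not, present gains as the product of diet and tray conditions combined.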